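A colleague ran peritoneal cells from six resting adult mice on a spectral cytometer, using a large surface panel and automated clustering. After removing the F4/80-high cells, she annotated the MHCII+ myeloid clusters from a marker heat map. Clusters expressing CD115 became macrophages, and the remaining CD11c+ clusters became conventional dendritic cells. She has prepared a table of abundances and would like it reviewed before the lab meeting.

The annotation needs another marker before the table is final. In the resting cavity, F4/80-low MHCII+ cells bearing CD115 together with CD11c are partly monocyte-derived and partly apparent dendritic cells. Naming clusters by CD115 transfers the latter into the macrophage column, however many colors were collected. Consulting CD64 will not repair this, and CD206 offers only partial separation.

She should stain fresh samples cold, then fix, permeabilize and add anti-RELMα. An identically treated tube omitting that antibody defines positivity. For each mouse, she should count the CD115+ CD11c+ cells, D, and measure their RELMα+ fraction, p. Macrophages then equal the CD115+ CD11c− count plus pD. Dendritic cells equal the CD115− CD11c+ count plus (1 − p)D, which also estimates how many her original rule misplaces.

For the meeting, she can show bounds by placing all double-positives in each column in turn. The split itself is supported by little direct evidence, so she should look for Ly6C+ maturing monocytes among the negatives and ideally confirm CCR2 or Flt3L dependence.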